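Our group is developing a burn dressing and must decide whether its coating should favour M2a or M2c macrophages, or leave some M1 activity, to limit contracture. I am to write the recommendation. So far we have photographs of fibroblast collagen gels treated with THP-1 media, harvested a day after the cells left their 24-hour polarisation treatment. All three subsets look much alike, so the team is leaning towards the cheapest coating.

Choosing on price assumes that these gels saw what makes the subsets different. I doubt they did. M1 cells release much of their TNF-α, IL-1β and IL-18 during polarisation, and that medium went into the waste. Longer-lasting secretions such as IL-8, MCP-1 and TGF-β could leave every group looking similar. Yet I can't simply use the earlier medium, because its LPS/IFN-γ acts on gels too.

Here is what the recommendation needs.

1. I'll run three or more independent polarisations, harvesting at 24 hours and again after another day without agents. I'll spin the harvests and keep them at −80°C.
2. I'll quantify those six factors, IL-12 and the polarising cytokines in both, adding IL-6 if possible. Should the subset signatures survive replacement, our photographs may be adequate.
3. If they fade, I'll reconstruct each subset's average early profile from recombinant proteins in fresh medium, with no polarising agents.
4. I'll leave each subset's agents in cell-free medium in the incubator for 24 hours, so they age comparably.
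5. Once the gels have set, I'll give them plain medium, early harvest, agents, reconstruction, or reconstruction plus agents. I'll test reconstructions in 2.5% and 10% serum with matched controls, relying more on 2.5%, where masking is less likely.
6. I'll record starting areas and calculate 100 × (1 − area/initial area) at 24, 48 and 72 hours, since separation may come late.

Everything rests on reconstruction plus agents behaving like the early harvest. A gap would send me back to the ingredients and their active doses. The agents-only gels will show whether carryover could account for that harvest's effect. With a good match, I'll rank the subsets using the reconstructions alone.

That ranking will be provisional. The approach has little validation, and it omits lipids, vesicles, unmeasured proteins and two-way signalling, so the chosen coating still needs testing directly.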